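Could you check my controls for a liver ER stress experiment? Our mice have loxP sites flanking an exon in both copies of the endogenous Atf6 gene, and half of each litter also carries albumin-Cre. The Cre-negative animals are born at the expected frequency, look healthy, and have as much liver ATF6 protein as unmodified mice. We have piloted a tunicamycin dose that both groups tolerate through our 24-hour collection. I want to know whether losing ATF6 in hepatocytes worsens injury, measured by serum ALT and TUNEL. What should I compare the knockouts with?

Most people would start with the Cre-negative floxed littermates, and here that is the right choice.

Healthy Cre-negative mice can mislead when they are homozygous mutants kept well by a wild-type transgene. The transgene may supply enough protein for development but too little for acute stress, especially if mutant protein competes with it. Such a colony needs controls with an endogenous wild-type allele. Your loxP sites are in the native gene, however, so without Cre both copies make normal ATF6 from their own promoter, and you have confirmed the amount.

Go ahead with four groups: Cre-positive and Cre-negative littermates, each given vehicle or tunicamycin. Balance sex and age, randomize treatment within litters, and monitor the mice against your humane endpoints. Collect serum and liver at 24 hours, confirm deletion in the Cre-positive livers, and score TUNEL blind to genotype. Then test the interaction between genotype and treatment. A larger rise in injury in the knockouts supports a protective role for hepatocyte ATF6.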